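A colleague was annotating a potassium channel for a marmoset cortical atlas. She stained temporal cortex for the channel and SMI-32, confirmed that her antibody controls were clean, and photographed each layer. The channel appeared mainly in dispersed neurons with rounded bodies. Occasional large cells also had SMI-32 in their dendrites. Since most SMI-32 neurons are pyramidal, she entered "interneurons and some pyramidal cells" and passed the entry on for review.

The pyramidal half of this entry is not yet supported. What holds for most SMI-32 neurons need not hold for the few selected by a second antibody. In macaque cortex, SMI-32 also stains dendrites of certain large multipolar cells, probably interneurons. A channel restricted to interneurons would pick out just those cells. Their size is little help, because larger neurons stain more strongly with SMI-32, and clean controls cannot flag authentic labeling.

The macaque evidence is sparse and descriptive, and it may not carry over to marmosets. She can settle the matter in her own material, while the entry reads "large SMI-32-positive neurons of undetermined type." Softening it to "putatively pyramidal" would preserve the same mistake.

She should begin by surveying all channel-positive cells. If they are largely multipolar and the unmistakable pyramids are blank, the occasional large cells are suspect.

Two checks then matter most. In confocal stacks, she should follow each double-stained dendrite back to its cell body. A pyramidal call requires a pyramidal soma and a dominant apical trunk running toward the pia. Several similar dendrites spreading outward make the cell multipolar, and a process with no soma gets no class. Next, she should pair the channel antibody with neurogranin or CaMKIIα in the same temporal area, where true pyramidal expression should produce overlap again.

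The channel antibody and protocol should stay unchanged. Should host species require another antibody, she must show that it still reveals the large cells, or missing overlap could simply reflect weak staining. She should also try GAD67 and parvalbumin, ideally together with SMI-32, remembering that some interneuron somata lack detectable GAD67.

The atlas can say "pyramidal" if morphology and the principal-cell marker both support it, and "multipolar neurons, probably interneurons" if both oppose it. A split verdict remains unresolved, and "GABAergic" requires direct labeling.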